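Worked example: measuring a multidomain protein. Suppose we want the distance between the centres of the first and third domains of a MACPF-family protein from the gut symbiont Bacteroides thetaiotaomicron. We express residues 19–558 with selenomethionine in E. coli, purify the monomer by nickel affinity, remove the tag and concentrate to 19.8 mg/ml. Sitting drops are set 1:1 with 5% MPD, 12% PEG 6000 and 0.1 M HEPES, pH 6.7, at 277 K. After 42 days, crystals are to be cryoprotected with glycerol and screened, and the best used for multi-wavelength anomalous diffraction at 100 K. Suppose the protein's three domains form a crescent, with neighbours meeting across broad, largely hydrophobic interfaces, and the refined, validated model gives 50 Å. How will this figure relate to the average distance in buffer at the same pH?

Let's imagine that our 50 Å proves wrong in solution despite excellent refinement statistics. Validation only tells us that the model fits the crystal, so the step we couldn't see would be crystallization selecting or imposing an unusual domain arrangement.

What would that take? Lattice contacts are generally small and weak. They readily reposition domains joined by flexible linkers, but ours meet across broad, hydrophobic interfaces. To move the outer domains by many ångströms, we would have to repack or expose those surfaces, which packing forces are unlikely to pay for. The crescent can still flex a little, shifting the distance by roughly an ångström or two. Some MACPF proteins do rearrange dramatically, but that accompanies oligomerization and membrane insertion, and we are comparing a crystallized monomer with the same protein in buffer.

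We might also blame cooling to 100 K. Proteins contract by roughly 1% or less in linear dimensions, which costs us about half an ångström at most.

So we expect the average distance in buffer to be close to 50 Å, probably within 1–2 Å. Small-angle X-ray scattering could independently check the overall shape, but the crystal figure is a sound estimate as it stands.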